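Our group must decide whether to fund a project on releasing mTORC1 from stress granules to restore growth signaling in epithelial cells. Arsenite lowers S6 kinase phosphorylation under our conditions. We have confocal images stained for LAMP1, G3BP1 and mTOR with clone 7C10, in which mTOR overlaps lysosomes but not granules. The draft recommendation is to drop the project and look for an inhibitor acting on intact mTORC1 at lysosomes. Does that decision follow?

Start with what produces the signal. For antibody a in compartment c, approximately:

Signal(a,c) = detection efficiency(a,c) × mTOR(c) + background.

A dark compartment can therefore mean either little mTOR or poor detection. Clone 7C10 detects the lysosomal pool but can miss granules, so these images cannot reject sequestration. Knockdown cannot resolve this, because removing undetected protein changes nothing visible.

It follows that each compartment needs an antibody that works there. On parallel coverslips, with and without arsenite, pair 7C10 with LAMP1 and sc-1549-R with G3BP1. Separate coverslips are needed because both antibodies are rabbit. For each, calculate:

Enrichment = mean signal in marker mask / mean signal in nearby cytoplasm.

The efficiencies are unknown, so these ratios cannot give shares of total mTOR. Evidence for the selectivity is qualitative, so verify both signals by knockdown in your cells.

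Finally, mTORC1 requires Raptor, which can leave lysosomes while 7C10 staining persists. Stain another pair for it before deciding. Finding mTOR and Raptor in granules would keep the project plausible, without proving that sequestration causes the signaling loss.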